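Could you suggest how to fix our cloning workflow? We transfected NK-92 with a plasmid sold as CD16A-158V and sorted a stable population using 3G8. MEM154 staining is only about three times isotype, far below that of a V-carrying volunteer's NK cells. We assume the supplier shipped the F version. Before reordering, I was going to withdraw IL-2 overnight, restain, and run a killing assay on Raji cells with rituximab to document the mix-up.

You may already have the line you ordered. NK-92 cells expressing 158V can stain this weakly with MEM154. They tend to display far less CD16 than a volunteer's NK cells, which is the likely, though untested, explanation. Your bright donor sample therefore cannot make this an F result.

Neither planned experiment would settle it. Removing IL-2 may lift 3G8 up to roughly twofold while leaving MEM154 weak on a V line. The variants can kill similarly at saturating rituximab, and differences at lower doses depend on the target.

Spend the time on sequencing instead. Verify the plasmid and, more usefully, amplify cDNA from the sorted cells and read through residues 48 and 158. Process parental NK-92 too, because it retains endogenous FCGR3A, and include a tube without reverse transcriptase. Meanwhile, record the cells as CD16A-positive by 3G8 with residue 158 undetermined.

If the sequence is V, keep them. Trust MEM154 on future sorts only after verified V and F transfectants, matched for host, culture and approximate 3G8 signal, separate reproducibly.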